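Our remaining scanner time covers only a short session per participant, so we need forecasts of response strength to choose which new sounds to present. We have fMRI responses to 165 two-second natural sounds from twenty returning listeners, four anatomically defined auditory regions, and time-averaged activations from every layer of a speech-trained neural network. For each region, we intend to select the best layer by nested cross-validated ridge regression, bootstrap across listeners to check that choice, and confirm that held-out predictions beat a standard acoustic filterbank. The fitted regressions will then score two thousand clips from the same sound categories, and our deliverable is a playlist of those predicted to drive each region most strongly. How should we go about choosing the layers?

The playlist depends only on how well we rank new clips, so a layer earns its place by predicting accurately. Neighbouring layers carry overlapping information, and the winner could easily change between bootstrap samples. That would matter if we were claiming that a region corresponds to a particular processing stage. Here, layers that predict about equally well are about equally useful, and a near tie costs us little.

Could a layer look good by chance? With 165 sounds and many more features, a flexible fit certainly could, but ridge shrinks the weights, and nesting keeps the choice of layer and penalty away from the sounds used for scoring. The regions are anatomical, so their selection cannot have favoured these responses either. Measurement noise could obscure a good layer, although averaging over voxels and twenty listeners reduces it, and those same listeners are coming back.

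Good predictions might also reflect simple properties such as level or spectral content. The filterbank comparison tells us whether the network adds anything to those, and a clip that drives a region for a simple acoustic reason still belongs on the playlist. Time averaging could lose some temporal detail, but the haemodynamic response largely integrates over a two-second sound anyway, and any loss that hurts would show in the held-out scores.

Then there is picking the top of two thousand forecasts, which may favour clips with optimistic errors. Their measured responses could fall somewhat short of prediction, yet they should still be our best bets. The candidates come from the same categories as the training sounds, so held-out performance is a reasonable guide to how the ranking will transfer.

We can be fairly confident that the design suits its purpose, and should go ahead as planned. For each region, we choose the layer by nested cross-validation, run the listener bootstrap and filterbank comparison, then refit on all 165 sounds and rank the new clips.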